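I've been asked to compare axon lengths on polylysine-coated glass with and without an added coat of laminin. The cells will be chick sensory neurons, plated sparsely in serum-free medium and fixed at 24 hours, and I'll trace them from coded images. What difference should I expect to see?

Biased tracing is the obvious risk, but the coded images deal with that.

I'm also adding something for which the cells may have their own equivalent, and that can make an important input look needless. A shortened helicase can unwind DNA with no added ATP, probably using nucleotide it carried through purification. Here, proteins apparently shed onto glass can hide the effect of an adhesion molecule such as ALCAM on axon length.

For that to happen, though, the background must support about as much growth as the coating does. Laminin is a strong promoter that clears this background on ordinary glass, so I expect axons roughly half as long again.

I'll coat the coverslips in the usual way. Labs disagree about background growth, so I'll check its level on the polylysine coverslips already planned, and report laminin's gain over them.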